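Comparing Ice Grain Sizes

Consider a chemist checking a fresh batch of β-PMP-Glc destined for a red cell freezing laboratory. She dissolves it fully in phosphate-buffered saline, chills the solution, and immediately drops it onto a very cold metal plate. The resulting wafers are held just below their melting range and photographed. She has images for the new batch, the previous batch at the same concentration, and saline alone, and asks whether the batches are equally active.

Such images arise as large ice grains grow at the expense of small ones, a process the dissolved inhibitor slows. When red cells are frozen with this compound, cold or omitted preincubation can turn protection into injury, perhaps because uptake or membrane interaction takes warmth and time. These wafers contain no cells, so a warm wait is unnecessary. The chemist should divide each batch's mean grain area by the saline value and compare the ratios, with confidence intervals from replicate wafers. Closely agreeing ratios indicate similar activity against ice.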